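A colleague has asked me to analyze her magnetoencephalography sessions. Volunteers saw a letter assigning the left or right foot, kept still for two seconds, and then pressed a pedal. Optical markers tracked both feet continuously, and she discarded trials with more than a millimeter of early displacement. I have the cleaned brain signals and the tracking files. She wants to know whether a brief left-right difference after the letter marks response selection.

A foot can shift less than a millimeter and still send feedback to cortex, so her cleaning leaves room for a twitch that imitates selection. For every volunteer separately, I'll baseline the retained marker traces before the letter and classify the assigned foot over the letter and waiting periods, using cross-validated linear discriminants against a label-shuffled null. A group average would blend people who twitch with people who don't. I need to see whether the brief difference persists in those whose feet are uninformative. Elsewhere I'll label it possibly movement-related. Motionless tensing stays untested without muscle recordings.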